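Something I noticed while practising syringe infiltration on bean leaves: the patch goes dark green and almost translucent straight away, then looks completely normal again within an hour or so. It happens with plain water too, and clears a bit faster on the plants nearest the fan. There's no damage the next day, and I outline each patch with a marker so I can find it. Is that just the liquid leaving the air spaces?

Yes, that's exactly it, and it means your infiltration is working. A leaf normally scatters a lot of light at the boundaries between wet cell walls and air. Filling those spaces with water reduces the scattering, so the patch looks darker and more translucent. As the water evaporates through the stomata or is taken up by the surrounding tissue, air returns and so does the usual colour. The fan speeds up evaporation, and clearing within an hour or so with no damage the next day is entirely normal.

A few habits will help when you move on to real samples:

- Draw your outline straight away, while the edge is still visible, and keep later sampling away from the spot where the syringe pressed.
- Keep airflow similar across plants, or spread treatments evenly around the fan, so that drying time doesn't differ between them.
- Let patches clear before covering the plants or measuring weight or firmness, as the extra water can skew readings.
- Include a buffer-only patch on each leaf, ideally across the midrib from the treatment.

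Only the water evaporates, so a protein or other nonvolatile substance you infiltrate stays behind after the patch looks normal. If a treated patch later turns glassy again while its control doesn't, record that as a possible response to the treatment.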